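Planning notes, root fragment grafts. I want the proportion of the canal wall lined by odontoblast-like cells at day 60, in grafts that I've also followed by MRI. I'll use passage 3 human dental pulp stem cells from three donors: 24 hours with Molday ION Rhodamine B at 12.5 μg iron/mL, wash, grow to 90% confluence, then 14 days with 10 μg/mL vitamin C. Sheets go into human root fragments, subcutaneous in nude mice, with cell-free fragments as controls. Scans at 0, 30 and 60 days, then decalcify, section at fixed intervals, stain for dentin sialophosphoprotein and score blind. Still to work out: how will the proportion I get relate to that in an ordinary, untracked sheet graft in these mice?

Your comparison turns on whether the label changes what the cells do. Iron oxide tracking was largely worked out in phagocytes and marrow stromal cells, and it relies on cells taking particles into endosomes, handling the slowly released iron, and carrying on with their normal programme. Dental pulp stem cells are closely similar mesenchymal cells, with the same endocytic and ferritin machinery, and this preparation enters them without a transfection agent.

The main risk is that the iron alters differentiation. Heavy loading can impair mesenchymal differentiation, and vitamin C can promote iron redox cycling. However, 12.5 μg/mL for 24 hours is a modest exposure, free particles are washed away, and the load per cell falls as the cells grow to confluence and form sheets. The remaining iron is coated and largely sequestered, and your vitamin C dose is low. To shift your endpoint, the label would have to kill or divert a substantial share of the cells reaching the wall. That is unlikely at this dose, especially as a sheet supplies many more cells than are needed to line it. Dentin signals and blood supply should matter far more.

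I also considered whether the label could distort scoring, since iron deposits can look brown beside a DAB stain. They would have to mimic a continuous stretch of positive cells against the dentin, whereas diluted label should appear as scattered granules. Requiring odontoblast-like position and shape, with a no-primary section for reference, deals with that.

I would expect the proportion of wall lined at day 60 to be about the same as in an ordinary untracked sheet graft, with any label effect smaller than the variation between donors and fragments. The cell-free fragments should show little or no such lining. Your number is a reasonable estimate for untracked grafts, although claiming demonstrated equivalence would take an unlabelled sheet group.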